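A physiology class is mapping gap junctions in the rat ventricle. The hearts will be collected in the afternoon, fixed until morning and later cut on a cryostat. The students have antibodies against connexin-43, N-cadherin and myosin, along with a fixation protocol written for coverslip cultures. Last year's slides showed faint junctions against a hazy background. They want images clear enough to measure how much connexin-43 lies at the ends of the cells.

**Choosing and preparing the fixative**

Begin with 3% glyoxal in PBS, leaving out the acetic acid and ethanol found in culture protocols. Omitting the acid matters most. In mouse heart, even 0.8% can reduce junctional contrast severalfold, while 9% glyoxal with 8% acid also shrinks fibers and destroys sarcomere staining. Overnight paraformaldehyde (PFA) stains junctions poorly too, probably because extensive crosslinking hides epitopes.

1. Calculate the stock volume as final volume × 3 ÷ stock percentage. For 200 mL, combine 15 mL of 40% glyoxal with 185 mL PBS.
2. Record the pH. Keep the solution dark at 4°C for no more than a month.
3. Perfuse the left ventricle with PBS followed by fixative, then immerse overnight at 4°C.
4. Wash, leave overnight in 15% sucrose and overnight again in 30%, then freeze and section.
5. Permeabilize for one hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20. Block and stain.
6. Draw intensity profiles across junctions and divide peaks by valleys to estimate signal-to-noise.
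7. Confirm that connexin-43 sits beside N-cadherin without overlapping it completely. Distrust myosin that outlines the cell membrane.
8. Inspect eosin-stained sections for widened spaces between fibers. In thick sections, plot signal against depth.

The evidence for this recipe is slim and comes from mice, so run a pilot in rat. Compare plain glyoxal with versions containing 0.8% acetic acid or 20% ethanol, added separately. Include both 15-minute and overnight PFA, because the overnight control alone makes glyoxal look better than it is. If the acidified version only matches overnight PFA, both may be failing.

Some targets, including periostin and VE-cadherin, may gain nothing. It is also unclear whether acidity or acetate causes the harm, so pH-adjusted mixtures need their own test.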